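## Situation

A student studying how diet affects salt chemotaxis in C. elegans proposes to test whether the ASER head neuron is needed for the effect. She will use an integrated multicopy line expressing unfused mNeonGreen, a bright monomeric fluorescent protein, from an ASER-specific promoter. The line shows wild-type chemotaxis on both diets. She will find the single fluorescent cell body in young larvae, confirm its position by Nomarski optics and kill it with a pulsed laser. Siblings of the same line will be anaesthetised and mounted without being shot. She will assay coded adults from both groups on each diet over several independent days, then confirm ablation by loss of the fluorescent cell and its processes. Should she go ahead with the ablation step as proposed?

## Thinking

Let's see what has to be true for this to work. She is trusting that a vanished green cell is a dead ASER, so suppose the laser merely bleached it. That could fool her if she checked straight after the shot. But she shoots young larvae and checks adults, and a surviving neuron has days to make fresh protein from a multicopy transgene. It should light up again. A cell could conceivably survive too damaged to express anything, but losing both the soma and its processes over that interval is good evidence that it no longer works.

Could the severed processes carry on sensing salt? That would worry me more after an acute adult ablation. Here they have the rest of development to degenerate, and free mNeonGreen fills the processes, so she is looking for exactly those remnants.

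What about the marker itself? A multicopy promoter can soak up transcription factors and disturb the cell it labels, and an overexpressed protein can be toxic. However, this protein is monomeric and fused to nothing, and the line already shows wild-type chemotaxis on both diets. The shams carry the same array too, so I can't build a convincing artefact from that.

Then there is hitting the wrong cell, or cooking its neighbours. With one fluorescent soma checked by Nomarski optics, misidentification is unlikely, and integration removes the mosaicism of an extrachromosomal array. Some collateral damage is possible, but a focused pulse in a young larva is a well-established way to kill single neurons, and nothing here suggests unusual exposure. Anaesthesia and mounting are matched in the siblings, while coding and independent days deal with scoring bias and daily variation.

As for interpretation, I know ASER contributes substantially to salt chemotaxis, so killing it may lower performance on both diets. Her four groups will show that, and let her ask whether the difference between diets changes after ablation.

None of these objections survives as a reason to alter the procedure, and I'm fairly confident in it. I'd tell her to go ahead as proposed.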